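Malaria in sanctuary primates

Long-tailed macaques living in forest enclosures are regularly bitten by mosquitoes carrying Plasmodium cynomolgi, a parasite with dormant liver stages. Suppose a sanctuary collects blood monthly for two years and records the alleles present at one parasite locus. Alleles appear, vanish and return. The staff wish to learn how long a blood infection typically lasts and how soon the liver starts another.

Most analysts would fit hidden infection histories and quote the posterior means. However, matching alleles cannot separate persistence from relapse, and such fits tend to fragment long infections, making both times too short. This behavior is known from certain vivax models and needs checking in macaques.

Simulate the sampling scheme with known durations, some several times the fitted value, then refit under the same priors and plot estimates against truth. Unless long durations are recovered, state each result as "probably at least this long, and possibly much longer."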